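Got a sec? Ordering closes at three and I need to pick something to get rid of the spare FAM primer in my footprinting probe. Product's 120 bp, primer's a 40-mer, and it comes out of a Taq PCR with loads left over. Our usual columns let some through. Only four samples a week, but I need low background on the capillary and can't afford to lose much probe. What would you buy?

I'd buy Exonuclease I plus shrimp alkaline phosphatase, or the ExoSAP-IT premix, and follow it with your usual column. The exonuclease digests the 40-mer while sparing the duplex, and the phosphatase destroys dNTPs, limiting Taq's chance to turn spare primer into labelled dimers. The smallest pack will last you months.

Use 2 µL of premix per 5 µL of PCR, or about 20 units of Exo I and 2 units of phosphatase per 25 µL, for 15 to 30 minutes at 37 °C. Then go straight into binding buffer, skipping the heat kill. Keep the column step, because the FAM survives on tiny fragments that would otherwise show on the capillary. Eluting twice helps recovery.

Run some probe without DNase I on the capillary first to see your true background. If you have room to halve the FAM primer in the PCR without losing yield, do that too.

AMPure XP at 1.8× is the alternative if you want a single step, but 120 bp is near its cutoff, so you may lose probe and still retain some primer. If the trace shows labelled dimers or truncated duplexes, the enzyme won't remove them. Native PAGE with crush and soak is the cleanest fix for those, at the cost of some yield and an overnight elution.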